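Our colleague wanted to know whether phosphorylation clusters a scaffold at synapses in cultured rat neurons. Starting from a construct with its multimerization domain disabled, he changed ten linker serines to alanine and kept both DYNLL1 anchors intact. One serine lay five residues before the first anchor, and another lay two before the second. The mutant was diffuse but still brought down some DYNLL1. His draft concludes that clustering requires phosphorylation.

The conclusion is premature because intact anchors do not guarantee intact binding sites. DYNLL1 contacts about eight residues, so he may have weakened both motifs simply by replacing side chains. Such defects accumulate, and without multimerization the residual binding may not sustain clusters.

He should first restore every serine within an anchor, the five or more residues preceding it, or a small margin after it, treating doubtful positions as inside. The remaining alanines make up his main construct. Next, he should return to the parent and change the two upstream serines individually and as a pair. Each construct needs quantitative binding and clustering measurements beside the parent and an anchor-disabled control, with multimerization disabled throughout.

If the main construct clusters, its missing sites are dispensable for clustering, although that says nothing about the restored ones. If the pair lowers both readouts, direct weakening is plausible but unproven. He can check whether kinase activation alters binding, and whether the substitutions weaken binding of purified, unphosphorylated fragments. A difference between those fragments cannot come from lost phosphate.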